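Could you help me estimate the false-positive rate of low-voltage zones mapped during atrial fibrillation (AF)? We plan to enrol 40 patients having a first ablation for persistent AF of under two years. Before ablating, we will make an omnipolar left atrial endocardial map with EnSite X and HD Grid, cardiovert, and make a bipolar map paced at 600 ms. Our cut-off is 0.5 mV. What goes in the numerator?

Most people would count every zone that vanishes at 600 ms. However, about nine in ten of those reappear at 250 ms, so you would be counting reproducible zones as errors.

Add a 250 ms bipolar map with the same catheter, settings and pacing site, accepting only 1:1 capture. Call zones fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal at both. Report functional zones separately, without calling them fibrosis. Divide the unconfirmed zones by all tested AF zones, and report that as your unconfirmed fraction.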